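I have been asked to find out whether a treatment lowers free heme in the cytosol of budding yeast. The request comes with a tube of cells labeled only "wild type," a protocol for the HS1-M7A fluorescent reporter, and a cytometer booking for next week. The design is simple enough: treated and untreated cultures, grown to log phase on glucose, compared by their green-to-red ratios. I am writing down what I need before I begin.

First I need to know which wild type this is, because its HAP1 genotype decides the sensor. The protocol assumes that M7A starts partly filled, at around 20-50%. That is a property of the S288C family, whose Hap1 is impaired. If these cells are W303, or S288C with HAP1 repaired, their normal free heme will be much lower. I could then be asking a nearly empty sensor to get emptier, and I would mistake its silence for no effect.

So I will trace the strain and check the locus. Defective Hap1 means I keep M7A. Functional Hap1 points to HS1, which should be about 70% full in W303.

That figure is thinly supported, and M7A sometimes runs well above its floor even with functional Hap1. I will therefore read both sensors in untreated cells and keep whichever has the clearest downward range beyond noise. I need heme-depleted and permeabilized, hemin-saturated controls from this very strain, so that each eGFP/mKATE2 ratio becomes an occupancy through (R − R_empty)/(R_full − R_empty).

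If M7A is almost empty while HS1 is well loaded, I will not call the cells heme-deficient.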